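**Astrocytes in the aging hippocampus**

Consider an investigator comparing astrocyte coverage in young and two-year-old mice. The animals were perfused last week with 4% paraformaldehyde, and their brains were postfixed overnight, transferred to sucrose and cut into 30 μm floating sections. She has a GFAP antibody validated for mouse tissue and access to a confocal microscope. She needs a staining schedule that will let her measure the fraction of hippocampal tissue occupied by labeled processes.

The schedule depends on the history and thickness of the tissue. In thick sections of human brain stored in fixative for years, even three days in primary antibody may leave labeling faint or superficial, plausibly because antibody is depleted or diffuses slowly through cross-linked tissue. Such material often benefits from further 72-hour rounds of fresh primary. These mouse brains were postfixed for only one night and cut thinly, so a conventional single incubation is appropriate.

Begin by washing the sections three times for ten minutes in phosphate-buffered saline. Block and permeabilize them for one hour in buffer containing 0.3% Triton X-100 and 5% normal serum from the host species of the secondary antibody. Add the GFAP antibody at its validated dilution and incubate overnight at 4 °C with gentle shaking. Process both age groups together, and omit the primary from a few sections of each.

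The next day, wash three times and apply fluorescent secondary for two hours at room temperature in the dark. Wash again, counterstain the nuclei and mount in antifade medium.

Acquire stacks from matched hippocampal levels, using identical settings that avoid saturation. Confirm that the labeled cells have the expected branching shape. Inspect the no-primary sections as well, since old mice accumulate fluorescent lipofuscin granules that must be excluded from the measurement. With the images coded, subtract background and apply one thresholding rule to all of them. Divide the number of GFAP-positive voxels by the total in the region, then average across sections to obtain one value per mouse.

The staining takes two days. A difference between the groups can be read in the usual way, as a difference in GFAP-positive coverage, although it does not by itself establish a change in astrocyte number.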